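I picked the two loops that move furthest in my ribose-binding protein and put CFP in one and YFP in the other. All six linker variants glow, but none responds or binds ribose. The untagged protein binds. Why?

Most likely the insertions have stopped the binding protein from folding or closing. Each adds about 27 kDa, which even a site that tolerates a small dye may not accept, and loops that move a lot may be involved in closing over ribose. The fluorescent proteins can fold independently, so their glow says little about the host. With six linker variants failing, I'd change the architecture.

Put CFP and YFP at the two ends of the intact protein, omitting the signal peptide. Distance moved is a poor guide to sites: even termini that barely separate can give a good sensor, probably because closure reorients the fluorophores. Use monomeric fluorescent proteins and start with flexible linkers of three to five residues. Cross native and circularly permuted donors and acceptors, since the best pairing is hard to predict. Keep clones whose two emission peaks move in opposite directions with ribose, then vary each linker. Titrate up to 10 mM ribose, since greatly weakened binding can look like none.

Terminal fusions aren't guaranteed to work. If they fail, make the two single insertions and test binding with the assay that worked for the untagged protein. If one fails, abandon that site. If both bind, the pair probably clashes or is too destabilising together. Size exclusion and circular dichroism can help, but the single insertions tell you most directly what to rebuild.

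Then keep one tolerated insertion and put the other fluorophore at a terminus on the opposite lobe. Choose exposed, poorly conserved loops away from the cleft and hinge, since a rigid lobe carries even a quiet loop with it.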